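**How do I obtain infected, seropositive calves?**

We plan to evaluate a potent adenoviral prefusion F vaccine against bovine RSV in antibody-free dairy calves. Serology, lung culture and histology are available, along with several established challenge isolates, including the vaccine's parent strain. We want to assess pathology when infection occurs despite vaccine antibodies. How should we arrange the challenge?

**Best answer**

Studying how a safeguard fails requires cases where it is present but insufficient. If even a small response fully protects, those cases scarcely exist. I suspect the parent strain could leave you with only protected responders, whose healthy lungs would give false reassurance about breakthrough.

In cotton rats given A2-based Ad26 prefusion F against human RSV, tenfold more matched virus hardly helps and tends to increase background alveolitis. Breakthrough needs a heterologous strain, B Wash 18537 at the standard 10⁵ pfu, plus barely seroconverting doses of 2×10⁵ to 6×10⁵ particles.

Those numbers won't transfer, and your isolates may be too similar. Pilot the least closely matched one at its usual inoculum, lowering vaccine in threefold steps toward three quarters seroconversion. Scale up only if seropositive calves actually yield lung virus.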